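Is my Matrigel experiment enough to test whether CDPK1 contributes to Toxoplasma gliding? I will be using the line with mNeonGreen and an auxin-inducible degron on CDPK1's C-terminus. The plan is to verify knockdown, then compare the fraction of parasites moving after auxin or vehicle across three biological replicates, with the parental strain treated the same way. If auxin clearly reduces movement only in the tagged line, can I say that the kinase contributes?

Yes, you can. The comparison fails when a tagged line already glides poorly and depletion lowers it no further, as happens with this fluorescent degron in a CDPK2A line. Your target is CDPK1, whose gliding response remains visible with the same tag. A clear auxin-dependent drop that is absent from the parent supports exactly the conclusion you propose, and switching to a short epitope is unnecessary for this assay. Keep your fluorescent line, run the experiment as planned, and report that drop as evidence that CDPK1 contributes to gliding.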